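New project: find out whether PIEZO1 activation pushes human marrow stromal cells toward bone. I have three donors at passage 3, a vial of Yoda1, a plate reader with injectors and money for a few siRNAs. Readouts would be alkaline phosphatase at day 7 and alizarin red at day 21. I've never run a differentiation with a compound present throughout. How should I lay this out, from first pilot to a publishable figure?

Start by finding a Yoda1 dose that activates the channel and that the cells tolerate for weeks. In one donor, inject 0.1 to 20 µM onto Fluo-4 loaded cells in the plate reader, with vehicle and ionomycin controls. Then run a seven-day pilot at 0.3, 1, 2.5 and 5 µM, measuring alkaline phosphatase and DNA. Take forward two doses that give a calcium response without cell loss. Meanwhile, bank all three donors so that every experiment uses passage 4 or 5 and one serum lot.

Keep Yoda1 as single-use 10 mM aliquots in DMSO. Add it fresh to warm medium at each feed, every two to three days, mixing immediately because it precipitates easily. Match DMSO throughout at 0.1% or less. If continuous exposure is toxic, try a one to two hour pulse at each feed.

For the main experiment, test vehicle and both doses in growth and osteogenic media, with triplicate wells per donor and separate plates for each readout. Use 10 mM beta-glycerophosphate, 50 µg/mL ascorbate-2-phosphate and 10 nM dexamethasone, since stronger induction can hide an enhancement. Normalise alkaline phosphatase to DNA, and extract the alizarin red for quantification, including cell-free wells to catch precipitation. Coat with collagen and feed gently, because sheets often peel in week three. Collect RNA at days 7 and 14 for RUNX2 and IBSP.

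Next, test PIEZO1 dependence with two independent siRNAs and a non-targeting control at 10 to 20 nM, each with and without Yoda1. Confirm knockdown by qPCR and calcium response at 72 hours, and recheck the RNA at harvest. Use the day 7 readout, because knockdown is unlikely to last three weeks.

Yoda1's slow effects often disappear with PIEZO1 loss, but this varies, and some can persist without a calcium response. Check each endpoint and credit PIEZO1 only with what knockdown removes. The remainder could reflect leftover channel or off-target action. Attributing day 21 mineral to PIEZO1 would need lasting depletion, such as shRNA or CRISPR.

The figure would show the calcium curve, alkaline phosphatase, mineral, marker genes and knockdown. Plot each donor separately and analyse with donor as the replicate. Three is a minimum, so add two or three more if the effect is modest or inconsistent.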